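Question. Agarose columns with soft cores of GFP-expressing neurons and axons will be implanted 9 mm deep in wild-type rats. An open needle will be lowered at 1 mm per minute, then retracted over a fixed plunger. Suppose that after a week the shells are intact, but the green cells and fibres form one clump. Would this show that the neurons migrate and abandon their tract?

Model answer. Confusing host cells with donor cells is no concern, because only the graft expresses GFP.

However, the carrier is open while it advances. Material in the path of a hollow probe can move up its bore, squeezing any soft contents from end to end. Here brain tissue, which can enter even a 420 µm opening, may pack the core into a clump while the shell still looks sound. Surgical damage would then be mistaken for migration, so the conclusion does not follow.

Tissue must be excluded until the needle is in place. Cover the loaded needle with snug, sterile tubing whose end has been sealed, trimmed to 0.5 mm and given three longitudinal slits. At depth, secure the needle and tug the sheath upward to split it, then retract both over the motionless plunger. Euthanise a few rats at once and image cleared 2 mm slabs. Clumping at a week can be assigned to later events only if these show separate cell body and axon zones, matching images taken before surgery.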